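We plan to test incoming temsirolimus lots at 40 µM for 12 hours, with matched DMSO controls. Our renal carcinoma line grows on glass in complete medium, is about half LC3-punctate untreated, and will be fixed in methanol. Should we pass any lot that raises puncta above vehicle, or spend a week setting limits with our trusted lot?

Solvent effects are the usual worry, but your matched controls cover them. My concern is that you would be judging a rate from a head count. How many things are present depends on how long each lasts, as well as how often they appear. In developing mouse cortex, paired sister astrocytes stay common after division has nearly ceased, probably because pairs stop separating, so counting them exaggerates proliferation.

Your error would run the other way. Puncta are destroyed by the process that makes them, and your resting cells already look busy. Demanding a rise could reject good drug.

Spend the week. Where basal flux is high, active temsirolimus can lower puncta and LC3-II within hours by hastening clearance. Establish the direction and limits in at least three independent runs of the trusted lot, comparing vehicle, drug, 40 µM chloroquine and both together. If that lot lowers LC3, pass new ones when puncta and LC3-II fall within its range, phospho-S6 is lost with drug alone, and chloroquine prevents the LC3 fall.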